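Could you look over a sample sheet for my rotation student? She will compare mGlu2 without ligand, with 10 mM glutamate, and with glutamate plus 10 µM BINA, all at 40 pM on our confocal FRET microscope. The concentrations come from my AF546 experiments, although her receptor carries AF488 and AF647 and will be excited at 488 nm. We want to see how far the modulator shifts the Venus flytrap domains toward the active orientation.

Change the third tube to 1 µM BINA. Your AF546 dose adds enough background under blue excitation to obscure single receptors, and correcting afterward will not bring them back. Alongside saturating glutamate, the smaller amount should give clear bursts and complete reorientation. Dilute the stock tenfold and match the solvent across tubes.

This is a working value from one instrument, so have her confirm that a receptor-free BINA blank stays well under the detection threshold. Also run both doses on your AF546 reorientation sensor, where matching active populations would show that she loses no effect.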